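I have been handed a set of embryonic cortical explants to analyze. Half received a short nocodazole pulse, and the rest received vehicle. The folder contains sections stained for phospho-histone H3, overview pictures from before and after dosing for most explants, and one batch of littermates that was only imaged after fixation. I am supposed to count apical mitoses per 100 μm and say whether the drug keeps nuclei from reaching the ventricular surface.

Before counting, I need to think about my denominator. Microtubules keep progenitors tall and narrow, so removing them can thin the wall and widen the endfeet. An apical surface that becomes 1.2–1.3 times longer loses about 20% of its mitotic density while keeping every mitosis. I could easily mistake that for failed migration. Other labs do not all see the same thing, so I have to measure it in this material.

First, I will trace the apical curve between the same landmarks before and after dosing. Fixed-width boxes will not do, since they hide any lengthening.

Second, I will obtain the expansion factor, s, by dividing the treated after/before ratio by the vehicle ratio. For the fixed-only batch, s will be treated length over control length between matched anatomical landmarks.

Third comes the step that matters most. For each treated explant, corrected density = s × 100 × count / traced length in μm. Counting every apical mitosis between matched landmarks should lead to the same conclusion.

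Fourth, I will confirm spreading separately, through wall thickness or, if spare tissue exists, ZO-1 outlines viewed en face. Mean endfoot area would also tell me about expansion perpendicular to my sections. If area rises by about s², the spreading is similar in both directions, and sections of fixed thickness need s² as the multiplier. That could reverse the apparent effect.

Fifth, I will report raw density, s and corrected density, carrying the error in s through the comparison. If s is essentially 1 and the endfeet are unchanged, the raw values stand.

Only then will I interpret what is left. A remaining deficit would fit impaired apical migration, although a small one may be within error. Nocodazole can also slow mitotic exit, so putting a number on blocked arrivals will require live tracking.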